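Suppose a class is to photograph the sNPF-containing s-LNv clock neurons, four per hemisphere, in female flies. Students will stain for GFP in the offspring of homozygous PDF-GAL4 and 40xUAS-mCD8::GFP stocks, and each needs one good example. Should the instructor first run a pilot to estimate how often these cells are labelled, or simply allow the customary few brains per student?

One might fear that some offspring will lack the reporter, but with homozygous parents all inherit it. The plan does take its expected yield from anatomy, which overestimates the harvest whenever a tool passes over the wanted subgroup. That happens with sNPF-GAL4: in one line, these neurons are labelled at about zero per hemisphere in females and under 0.5 in males, probably because the gene's regulation is only partly reproduced.

The shortfall belongs to that driver, however, and does not follow from the cells containing sNPF. This class uses PDF-GAL4, which is established to label s-LNvs reliably. The instructor should allow the customary few brains, enough to cover dissection damage, and have students photograph the small green cells beside the large ventrolateral neurons.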